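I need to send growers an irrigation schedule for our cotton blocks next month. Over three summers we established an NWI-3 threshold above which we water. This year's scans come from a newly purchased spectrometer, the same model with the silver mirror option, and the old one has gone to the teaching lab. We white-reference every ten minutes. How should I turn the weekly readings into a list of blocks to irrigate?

Borrow the old spectrometer back and run it simultaneously with the new one over the same cotton. Your threshold belongs to the old optics. Changing mirrors may displace a 970 nm index however often you reference, so you could water consistently early or late. Little evidence exists on how far or which way it moves.

1. Cover freshly watered through clearly stressed canopies, including plenty near the threshold. Keep height, viewing field, panel and smoothing alike, and log both configurations.
2. Chart old minus new NWI-3 against each pair's average.
3. Where that difference is constant, add its mean to this year's readings. Where it trends, translate new values to old with Deming regression.
4. Confirm on other blocks, on a second day, that the leftover differences average about zero.
5. Each week, list the blocks whose translated values exceed the threshold. Check leaf water potential wherever the margin is smaller than the combined calibration and sampling uncertainty.

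If the old unit is unavailable, schedule from leaf water potential while you establish a new threshold.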